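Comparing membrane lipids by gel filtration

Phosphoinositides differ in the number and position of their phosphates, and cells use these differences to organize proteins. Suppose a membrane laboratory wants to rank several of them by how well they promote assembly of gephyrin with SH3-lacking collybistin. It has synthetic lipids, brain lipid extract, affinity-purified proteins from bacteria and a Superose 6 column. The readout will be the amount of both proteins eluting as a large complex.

Choose the gephyrin fraction before choosing the lipids. Routine purification keeps trimers and discards earlier material, yet trimers in plain buffer form no complex that survives the column, even with SH3-lacking collybistin. Their E-domain dimerization is suppressed, which is the likely cause. Brain extract restores assembly, but rescue by individual phosphoinositides is not established, so a screen built on trimers could be uninformative.

1. During preparative gel filtration, collect the higher oligomers near 1.2 MDa separately from the trimers near an apparent 315 kDa.
2. Dissolve dried lipids in buffer with 1% dodecyl maltoside (DDM). Prepare Folch fraction I, the phosphatidylcholine POPC alone, and each phosphoinositide at 10 mol% in POPC.
3. Combine each gephyrin pool with collybistin, with and without brain lipid, at about 17 µM each. Incubate for 30 minutes on ice and centrifuge.
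4. Separate in reducing Tris buffer, pH 7.5, containing 150 mM NaCl, plus 0.01% DDM for micelle samples. Either higher oligomers or brain lipid should produce a void complex, and the combination should produce the most.
5. Repeat with higher oligomers and the defined micelles, using about 17 µM phosphoinositide. Include DDM and POPC controls, neither of which should enhance assembly.
6. Run each protein alone with each micelle preparation, because lipids alter collybistin's elution independently.
7. Divide each void height by the POPC value. On gels, calculate each protein's void signal as a share of its total across the void and both free-protein regions.

Expect roughly twice the void signal with PI(4,5)P2, PI(3,4)P2 or PI(3,4,5)P3. Expect no gain from PI(4)P, PI(3,5)P2 or PI(3)P, although the last binds collybistin. The evidence covers a narrow range of conditions, so confirm the ranking with fresh protein batches. Check receptor-loop binding to help exclude denatured aggregate, and do not infer mass or stoichiometry from void elution.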